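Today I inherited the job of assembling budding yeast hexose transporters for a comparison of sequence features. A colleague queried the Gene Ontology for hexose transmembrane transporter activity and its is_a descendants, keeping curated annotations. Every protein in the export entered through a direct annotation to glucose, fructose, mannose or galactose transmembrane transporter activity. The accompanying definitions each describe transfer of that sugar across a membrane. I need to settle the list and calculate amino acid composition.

Can I use this class as it stands? Collecting descendants goes wrong when a faulty is_a link brings in a term whose meaning falls outside the class. The proteins then have correct annotations and still receive a false label. The case I remember is the 2025-03-16 release putting glutamate-gated ion channels under amino acid transporters, when glutamate merely opens them.

For that to affect me, an ill-fitting term would have to contribute proteins. My export has only four contributing terms. Glucose, fructose, mannose and galactose are all hexoses, and each definition says that the sugar crosses a membrane. That is exactly what I mean by a hexose transporter. The annotations are direct, so no earlier propagation is hiding another source, and descendants that contribute no proteins cannot alter the list.

There is nothing to prune. I'll keep my colleague's selection, merge the repeated entries for proteins that carry several sugars, and note the release in the methods. Then I'll fetch the sequences and calculate composition as planned.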